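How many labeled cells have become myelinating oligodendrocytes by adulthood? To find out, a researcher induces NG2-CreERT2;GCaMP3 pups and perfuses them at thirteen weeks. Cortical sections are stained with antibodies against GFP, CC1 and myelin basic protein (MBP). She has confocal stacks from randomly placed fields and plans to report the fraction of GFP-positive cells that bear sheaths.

Suppose the sampled tissue contains M labeled myelinating cells and E other labeled cells, detected with probabilities a and b. The observed myelinating fraction is approximately aM/(aM + bE).

When cells are chosen in live slices by native GCaMP3 fluorescence, maturation dims them, a falls well below b, and earlier stages dominate. Here, however, cells are detected with anti-GFP in fixed sections. The antibody amplifies the label independently of the indicator's own fluorescence, so that reason for unequal detection does not apply. With a and b similar, the expression reduces to M/(M + E), and ordinary counting is appropriate.

She should therefore count every GFP+ soma within her counting frames and confirm that staining reaches through the section. She then scores a cell as myelinating when its processes continue into MBP+ sheaths in thin optical planes. Dividing that count by the total gives one fraction for each mouse. She can summarize those fractions across animals as planned, without any adjustment for dimming.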